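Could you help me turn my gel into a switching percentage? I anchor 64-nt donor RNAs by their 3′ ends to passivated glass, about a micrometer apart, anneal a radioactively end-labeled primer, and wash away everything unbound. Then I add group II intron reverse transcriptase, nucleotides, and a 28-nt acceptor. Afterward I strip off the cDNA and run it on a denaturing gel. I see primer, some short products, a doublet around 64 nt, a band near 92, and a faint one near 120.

You can calculate this directly from band intensities. Length becomes misleading when the enzyme can reach a second donor molecule, even a blocked one, or when free primer can initiate at template ends. Your donors are fixed much farther apart than they can stretch, and your wash removes loose donor and primer. The acceptor is the only new template within reach, so the ordinary assignments apply.

First, use an unsaturated exposure and subtract local background from each band. Next, box both members of the 64-nt doublet and call the total U. The upper member is what you would expect from non-templated additions to a completed copy. Leave out the primer and short products, because those never finished the donor.

Then add the 92-nt and 120-nt signals to get S. The latter fits two successive acceptor copies, but each molecule still counts once. Each also carries one label, so make no adjustment for length.

Report 100 × S / (U + S) for each replicate, along with the reaction time and acceptor concentration.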